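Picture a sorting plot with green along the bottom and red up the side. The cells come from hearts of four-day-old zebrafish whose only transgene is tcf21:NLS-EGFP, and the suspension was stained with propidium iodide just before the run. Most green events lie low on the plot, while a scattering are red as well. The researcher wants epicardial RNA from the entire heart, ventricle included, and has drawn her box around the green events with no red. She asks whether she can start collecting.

The standard move is to discard double positives, and its weakness is that they sometimes include healthy cells from one particular place. When larvae of this age also carry myl7:mCherry-CAAX, some epicardial cells on the ventricle show a little of that muscle reporter. Dropping them shortchanges the ventricle and probably exaggerates the outflow tract, which is why you would image those hearts before deciding.

But ask what red means on this plot. These fish have no myocardial reporter. The red is propidium iodide, which enters cells with damaged membranes, so a green event that is also red is a dead or damaged cell. Keeping it would only risk adding degraded RNA.

Her box is therefore right. She should set compensation and boundaries using unstained nonfluorescent cells, unstained EGFP cells, and nonfluorescent cells treated with the dye. She then gates out debris and aggregates and collects the EGFP-positive, dye-negative singlets. After the ordinary check that postnb, wt1a and aldh1a2 are enriched and muscle transcripts are low, she can make her libraries.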